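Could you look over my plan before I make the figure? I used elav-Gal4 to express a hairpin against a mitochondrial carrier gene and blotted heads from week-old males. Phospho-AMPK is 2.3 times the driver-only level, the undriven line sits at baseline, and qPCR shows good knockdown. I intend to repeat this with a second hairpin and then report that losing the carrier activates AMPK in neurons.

First cross elav-Gal4 to a GFP or luciferase hairpin matched for vector, insertion site and background. Driving a hairpin in neurons can raise head phospho-AMPK roughly two- to threefold even without a fly target. Your present controls express no hairpin, qPCR only confirms knockdown, and a second hairpin could repeat the artifact.

Rear and blot all genotypes together. Divide the normalized knockdown signal by the non-targeting signal, test that contrast, and report its confidence interval. Evidence for the artifact is limited, so measure it in your own flies. Until then, your rise is inconclusive.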